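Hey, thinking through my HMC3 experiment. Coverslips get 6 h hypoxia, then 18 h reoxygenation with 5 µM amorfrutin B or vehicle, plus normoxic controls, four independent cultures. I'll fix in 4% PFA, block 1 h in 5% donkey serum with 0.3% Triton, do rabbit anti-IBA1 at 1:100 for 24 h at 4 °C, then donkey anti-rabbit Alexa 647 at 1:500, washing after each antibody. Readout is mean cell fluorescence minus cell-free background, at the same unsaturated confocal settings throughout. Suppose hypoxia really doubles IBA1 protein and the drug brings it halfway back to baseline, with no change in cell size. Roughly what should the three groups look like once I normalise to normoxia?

The straightforward expectation is 1.0 for normoxia, 2.0 for hypoxia with vehicle and 1.5 for hypoxia with amorfrutin B. With cell size unchanged, twice the protein means twice as much per unit area, and fixed, unsaturated settings should make mean fluorescence roughly proportional to that.

What could shift those numbers is secondary antibody sticking to the cells themselves, because subtracting a cell-free region wouldn't remove that signal. It should add about the same amount to every group and so compress the ratios. As a rough illustration, if it made up 10% of the normoxic signal, you would read 1.0, 1.9 and 1.45. Even at 20%, you would read 1.0, 1.8 and 1.4, and the drug would still remove half of the increase. To obscure the pattern, it would have to dominate the specific staining or change substantially with treatment. That is unlikely with a donkey secondary at 1:500, an hour's block in serum from the same species and washes after each antibody, all applied equally across groups.

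So the straightforward expectation holds. Normalise each culture to its own normoxic coverslips, treat the four cultures as your replicates, and expect about 1 for normoxia, close to 2 for hypoxia with vehicle and about 1.5 with the drug.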